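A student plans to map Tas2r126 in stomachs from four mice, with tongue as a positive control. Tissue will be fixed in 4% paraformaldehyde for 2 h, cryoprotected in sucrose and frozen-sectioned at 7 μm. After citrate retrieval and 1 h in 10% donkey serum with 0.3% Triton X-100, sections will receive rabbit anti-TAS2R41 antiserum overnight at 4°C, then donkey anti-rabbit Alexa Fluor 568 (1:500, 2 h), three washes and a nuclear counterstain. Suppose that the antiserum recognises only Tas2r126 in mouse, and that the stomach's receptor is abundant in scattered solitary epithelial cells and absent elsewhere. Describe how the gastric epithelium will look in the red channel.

The epithelium will show scattered, brightly red single cells against a largely dark background. Each will stand apart among unstained neighbours, with signal in the cytoplasm and along the membrane, often outlining a flask or spindle shape around an unlabelled nucleus. Some will appear only as fragments because a 7 μm section cuts through them.

This pattern follows from the antiserum binding only Tas2r126, which is abundant in those cells and absent from the rest. The donkey secondary then places Alexa Fluor 568 wherever rabbit antibody has bound.

Could secondary antibody sticking to the tissue, or autofluorescence, imitate these cells? Either would have to be both bright and confined to isolated epithelial cells. An anti-rabbit secondary has little affinity for mouse tissue, and donkey serum and washing reduce sticking further. Two hours of fixation generally leaves only modest red autofluorescence, seen as a haze across the glands or in red blood cells within vessels. That background should be easy to distinguish from the strongly labelled solitary cells.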